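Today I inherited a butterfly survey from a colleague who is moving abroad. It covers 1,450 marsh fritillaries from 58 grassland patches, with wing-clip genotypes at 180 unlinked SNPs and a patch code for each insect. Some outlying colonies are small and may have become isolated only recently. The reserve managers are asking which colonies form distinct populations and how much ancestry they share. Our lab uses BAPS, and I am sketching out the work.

Before trusting any clustering of single butterflies, I need a score for it to beat, and I get that by clustering whole patches. I will begin with ten group-level runs at an upper limit of K = 30 and save the winning partition with its log marginal likelihood, or logML.

This works because arranging 58 patches is far easier than arranging 1,450 insects, yet each patch arrangement is one that the individual search could have chosen. Since logML is computed exactly, the numbers share a scale as long as I use the same butterflies, SNPs and likelihood model. A lead of d means posterior odds of exp(d) under a uniform prior.

Next come replicated individual runs. It would be tempting to allow 20 clusters and relax when fewer come back every time. But the limit also controls how finely the sample is first split, and my small, barely diverged colonies are just the sort to vanish into bigger groups for good. A best logML under the patch value tells me that something better was missed.

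Then I push the limit up in big jumps, through 100, 300, 500 and 800, with replicates spread over several machines. There is little evidence that those particular numbers suit every dataset, so I will plot logML against the limit and finish only when the curve flattens on or above the patch line. Should the patches prove heavily mixed, that line will be too easy to cross, and the rising limits will have to carry the check.

I will also feed the saved patch partition in as an individual-level starting point, if our version supports it, and compare who ends up with whom by each route.

Whichever partition scores highest goes forward to admixture, once I have checked that its little clusters are not just broods of siblings. The managers will get the limits tried and the scores at both levels, with the result described as the best found, since clearing the patch score cannot prove it is the best possible.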